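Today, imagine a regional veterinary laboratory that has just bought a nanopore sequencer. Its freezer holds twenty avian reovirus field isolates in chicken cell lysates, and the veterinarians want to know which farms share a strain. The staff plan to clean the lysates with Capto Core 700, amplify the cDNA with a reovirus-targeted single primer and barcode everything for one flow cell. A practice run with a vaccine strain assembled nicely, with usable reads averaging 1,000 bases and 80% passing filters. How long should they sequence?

Before we set the timer, ask what is in the tube. A pore reads the molecules you supply, and here most will come from chicken. The resin retains material smaller than roughly 700 kDa, so large host nucleic acids probably stay with the virus. The primer cannot discriminate well enough to rescue you. Field isolates typically end up 1–5% viral, even when a culture-adapted strain looks excellent, perhaps because its titer is higher.

So the decisive change happens at the bench. Give the clarified lysate two rounds of resin and extract RNA from the unbound fraction. Now, before any reverse transcription, hybridize DNA probes to chicken 18S, 28S and mitochondrial RNAs. Add RNase H to cut the RNA in those hybrids. Clear away the probes with DNase I and do a bead cleanup. Only then make cDNA, amplify and barcode. You can usually expect more than half the reads to be viral.

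Next comes the arithmetic. Multiply the desired depth, 200, by the genome length, 23,500. Divide by usable read length, pass fraction and viral fraction. With our 1,000 bases and 0.8, that gives about 290,000 reads per isolate at 2%, 59,000 at 10% and 12,000 at 50%. Use 10% for uncharacterized isolates after depletion, and reserve 50% for plaque-purified ones. Our twenty therefore need about 1.2 million reads, plus a margin for unequal barcodes.

I should say that these shares and the depth target come from limited short-read experience. Map your early nanopore reads to host and virus, and adjust the stopping time accordingly.

Finally, filter out chicken reads and assemble de novo. Look for ten segments adding up to about 23.5 kb, and inspect each one, because a high average can hide missing segments. Divergent, well-covered copies of the same segment suggest mixed strains, which may need plaque purification or more sequencing.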